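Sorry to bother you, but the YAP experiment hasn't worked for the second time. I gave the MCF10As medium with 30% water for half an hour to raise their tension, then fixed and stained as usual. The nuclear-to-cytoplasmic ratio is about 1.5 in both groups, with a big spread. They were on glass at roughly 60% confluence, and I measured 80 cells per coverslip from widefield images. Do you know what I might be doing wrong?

Your technique may be fine. My best bet is that YAP has little room to rise, because spread MCF10As on glass already have much of it in the nucleus. These are the causes I'd tackle, in order:

- The baseline is high and variable. At 60% confluence, colony edges and centres differ greatly. Use an even, fully confluent monolayer, with low serum and no EGF overnight.
- You may be missing a transient response. Adding 30% water gives about 210 mOsm/kg, and cells can largely recover their volume within half an hour. Try 50% water, fixing at 5, 15 and 30 minutes.
- Widefield blur compresses the ratio. Use a confocal slice through the nucleus, subtract background, and compare it with a thin cytoplasmic ring.

The quickest test is to stain untreated sparse and dense coverslips together. Expect roughly 2 or above when sparse, and 1 or below when dense. If they look alike, sort out staining and imaging first. If they separate, run the time course on dense cells, giving controls a matching medium change and keeping serum equal.

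If swelling still does nothing, try gels of about 1 kPa to lower the baseline, or stretch the cells, since swelling doesn't necessarily raise cytoskeletal tension. Even membrane tension may stay flat if surface folds supply the extra area. This varies with cell type, so check it with tether pulling or a tension probe before attributing a YAP result to it. Meanwhile, split your existing measurements into edge and interior cells, which may explain much of the spread.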